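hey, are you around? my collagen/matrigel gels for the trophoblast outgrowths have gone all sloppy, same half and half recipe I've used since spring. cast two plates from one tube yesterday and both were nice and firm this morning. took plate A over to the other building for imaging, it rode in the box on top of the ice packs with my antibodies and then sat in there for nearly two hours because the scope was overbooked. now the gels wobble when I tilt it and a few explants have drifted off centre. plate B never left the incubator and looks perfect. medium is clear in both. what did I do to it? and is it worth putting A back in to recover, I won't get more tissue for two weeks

Almost certainly the ice packs. Matrigel softens and can reliquefy near 4 °C, and freshly formed collagen also weakens in the cold, so two hours in that box would do it. Plate B shows your mix was fine.

Yes, put A back now. It should firm up at least partly, and the explants have probably survived, though delicate outgrowths may have torn.

1. Leave it level at 37 °C for one to two hours. Don't change the medium yet, as you could aspirate loose gel.
2. Tilt it gently beside B. If it has firmed, leave it overnight, and don't push the drifted explants back.
3. If gels stay sloppy or explants are floating, move those explants onto freshly set gels with a wide-bore tip. Let them attach in barely any medium for two to four hours, then top up gently with warm medium.
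4. Photograph them today and at 24 and 48 hours. Fresh outgrowth is your best sign of recovery.

Record A as chilled and analyse it separately, since the reset matrix may change outgrowth distances. Use B for your main measurements, with A for staining or pilot work.

Next trip, give the plate its own insulated box with packs warmed to 37 °C, and ask to borrow incubator space if the scope is running late.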